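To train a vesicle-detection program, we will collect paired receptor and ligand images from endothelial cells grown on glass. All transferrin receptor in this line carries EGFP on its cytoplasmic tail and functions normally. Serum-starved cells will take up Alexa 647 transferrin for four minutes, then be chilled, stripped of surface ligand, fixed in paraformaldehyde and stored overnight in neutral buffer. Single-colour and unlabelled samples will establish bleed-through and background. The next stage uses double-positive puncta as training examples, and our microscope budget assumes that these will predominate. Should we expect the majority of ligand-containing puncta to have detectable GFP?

After four minutes, internalised transferrin should lie mainly in newly formed vesicles and early endosomes. These compartments acidify and release its iron, but the resulting apotransferrin stays bound to the receptor at acidic pH. Sorting should therefore not separate the two labels during this pulse.

Acidification could quench a luminal GFP, but this tag faces the cytoplasm, and the fixed cells are stored at neutral pH. EGFP generally retains useful fluorescence after paraformaldehyde fixation and overnight storage. Because every receptor is tagged, there is also no unlabelled receptor pool producing ligand-only vesicles. Energy transfer to Alexa 647 should be negligible, given the poor spectral overlap and the separation across the membrane.

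Endothelial cells can also take up protein through caveolae and in bulk fluid. At ordinary labelling concentrations, however, high-affinity receptor capture should dominate such a short pulse, and stripping removes most ligand left on the surface.

The remaining issue is contrast. Alexa 647 is bright and has little cellular background, whereas GFP must be seen against autofluorescence and receptor remaining in the plasma membrane. Some very small vesicles may consequently fall below the GFP threshold. Still, coated pits concentrate receptors, early endosomes pool them through fusion, and flat endothelial cells contribute little out-of-focus light. Many GFP puncta may lack ligand because the pulse has not filled the recycling pathway, but that does not reduce the fraction of ligand puncta containing GFP.

Yes, most ligand-containing puncta should very likely have detectable GFP, and the imaging can go ahead as budgeted with the controls already planned.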